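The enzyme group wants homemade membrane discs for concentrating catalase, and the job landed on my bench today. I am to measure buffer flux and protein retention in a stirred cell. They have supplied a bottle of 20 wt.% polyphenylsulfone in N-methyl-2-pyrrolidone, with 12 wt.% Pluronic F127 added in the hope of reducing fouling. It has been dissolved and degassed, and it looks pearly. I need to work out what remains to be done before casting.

My instinct is to warm it, but heat promotes demixing here, and this composition is two-phase from 20 °C to the solvent's boiling point. I will instead chill the sealed bottle to about −16 °C, accept any gelling, and let it return unheated to 20–25 °C. Separation restarts slowly, so once the liquid is clear and smooth I can cast promptly with room-temperature tools. Overnight chilling is only a starting guess, and polymer grades may differ, so I will try an aliquot first and time how long it stays transparent.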